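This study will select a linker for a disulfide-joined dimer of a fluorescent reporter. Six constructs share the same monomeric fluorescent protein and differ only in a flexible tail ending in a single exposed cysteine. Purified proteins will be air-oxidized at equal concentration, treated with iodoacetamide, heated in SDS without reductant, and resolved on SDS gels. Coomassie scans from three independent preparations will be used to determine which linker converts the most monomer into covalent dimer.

Constructs will be ranked by total dimer fraction, with higher values preferred.

We considered whether surviving dimer could signal a defect. That concern applies to human G6PD loaded unboiled without SDS or reductant, where functional enzyme mostly dissociates and variants with impaired structural NADP+ binding can persist as a slow, inactive dimer. Even for G6PD, laboratories report mixed outcomes, and anyone using that reading should verify it with activity measurements. Our reporter is a monomeric protein with no structural NADP+ site, and heating in SDS removes noncovalent association. The dimer band therefore measures the intended covalent product, and conventional densitometry applies.

1. Every gel will carry all six constructs from one preparation, loaded equally and within the linear range of the stain. Oxidation time, temperature and buffer will be identical.
2. A matching aliquot of each sample will be heated with SDS and DTT. Collapse to monomer will confirm that the linkage is a disulfide.
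3. The analyst will draw one box around monomer, one around dimer and one around any larger species, then subtract local background from each.
4. Conversion will be calculated as dimer intensity divided by the summed intensity of those boxes. Because staining approximately follows protein mass, this estimates the share of subunits incorporated into dimer.
5. We will report each preparation's value, together with the mean and standard deviation for each construct. Constructs will be compared by one-way ANOVA followed by Tukey's test, since all pairwise comparisons are of interest.
6. The linker with the highest mean conversion will advance. If the leading constructs cannot be distinguished, purified protein yield will decide between them.

The selected construct will then be prepared at working scale, and its conversion will be measured again by the same procedure before use.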